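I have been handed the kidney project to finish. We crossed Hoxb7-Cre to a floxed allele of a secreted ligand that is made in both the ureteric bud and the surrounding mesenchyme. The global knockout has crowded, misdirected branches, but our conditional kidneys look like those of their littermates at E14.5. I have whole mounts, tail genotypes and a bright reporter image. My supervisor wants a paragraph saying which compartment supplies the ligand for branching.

If I wrote "the mesenchyme, since the bud doesn't need it," I would be assuming a loss I never measured. An early, standard driver can miss a phenotype that a later one reveals, because efficiency depends on the pairing of driver and allele. Spared cells could be supplying their neighbors, and the reporter only vouches for its own locus.

First I will measure loss of the floxed exon in bud cells sorted during branching. Even 80% allele deletion leaves 20–40% of cells with a working copy. Next I want an independent bud driver, even a later one, with Cre-only controls. I will score angles and normalized spacing at several stages, concentrating on branches formed after it becomes active. Experience across labs is mixed, so only these checks will tell me whether our cross has this problem.

Today's paragraph will read: "No branching defect was detected in Hoxb7-Cre; flox/flox kidneys at E14.5. Because deletion may be incomplete, this does not exclude a requirement for the ligand in the ureteric bud."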